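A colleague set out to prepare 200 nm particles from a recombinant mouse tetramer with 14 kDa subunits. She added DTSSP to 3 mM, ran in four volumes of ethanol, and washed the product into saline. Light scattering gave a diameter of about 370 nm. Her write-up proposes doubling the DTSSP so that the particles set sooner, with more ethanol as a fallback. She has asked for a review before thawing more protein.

The diameter of desolvated protein particles can rise with the amount of DTSSP present as they form. Doubling it therefore risks moving her further from the target. The reagent probably fastens together clusters that would otherwise separate, although that mechanism is unproven. Extra ethanol is unlikely to help much unless she is near the precipitation threshold.

Her next batch should contain only protein and buffer when the ethanol goes in. She should harvest it at 15,000 × g for 15 minutes, sonicate it into amine-free buffer, and then apply 5 mM DTSSP for one hour at 4 °C. A 15-minute quench in 30 mM Tris, pH 7.4, and a final wash complete the preparation.

That could bring her near 200 nm, but there is little evidence on how much proteins differ. She should repeat both orders of addition and read them in identical buffer. She should also assay the recovered protein. If the cores vanish on redispersion, she should use just enough early DTSSP to keep them intact.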